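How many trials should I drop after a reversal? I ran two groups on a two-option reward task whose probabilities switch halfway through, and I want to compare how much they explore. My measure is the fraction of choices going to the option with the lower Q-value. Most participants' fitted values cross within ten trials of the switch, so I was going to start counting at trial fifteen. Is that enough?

Moving the cutoff will not isolate exploration. Once the values cross, the lower-valued option is the previous favourite, and the habit of picking it can persist for dozens more trials. A more habitual group therefore scores higher even if both explore equally.

Compare your groups on the stable stretch before reversal, where habit and value agree. Then split the later lower-value choices by whether they went to the previous favourite. If the groups differ only in returning to it after reversal, especially in runs despite losses, suspect habit or slow relearning.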